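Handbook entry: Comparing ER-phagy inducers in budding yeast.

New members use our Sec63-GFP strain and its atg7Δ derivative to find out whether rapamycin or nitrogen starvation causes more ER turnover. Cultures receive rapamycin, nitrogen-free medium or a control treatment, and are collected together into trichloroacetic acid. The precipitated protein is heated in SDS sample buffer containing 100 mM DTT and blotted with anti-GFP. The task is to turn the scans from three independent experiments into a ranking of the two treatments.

Use the ordinary cleavage ratio for this comparison. That ratio can mislead when living cells are treated with DTT, which can inhibit vacuolar proteolysis and leave delivered reporter uncut. Ranking such a treatment against starvation in budding yeast calls for imaging of vacuolar delivery. Here, DTT is present only in the sample buffer. It meets the proteins after acid has killed the cells, so it cannot have affected cleavage in the vacuole.

1. Confirm that each experiment began with one log-phase culture per strain, split among the conditions. Growth phase affects autophagy, so different starting cultures could create a false difference.
2. Select an exposure in which neither the full-length band nor the free GFP band is saturated. A clipped band is undercounted and distorts the ratio.
3. Measure both bands in each lane and subtract local background. Free GFP runs near 27 kDa. Draw the boxes by the same rule throughout so that lanes are comparable.
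4. Calculate free GFP / (free GFP + full-length Sec63-GFP). Both values come from one lane, so modest loading differences cancel.
5. Subtract the ratio of the matching control, using the solvent control for rapamycin. This removes basal turnover and leaves the increase caused by treatment.
6. Inspect the atg7Δ lanes. The increase should largely disappear there if it reflects macroautophagy. If a strong free GFP band remains, check for breakdown during extraction before interpreting the experiment.
7. Plot all three experiments with their mean, and rank the treatments by the corrected ratio. If the gap is small compared with the variation between experiments, report no clear difference.

State the rapamycin dose and the harvest time alongside the result, because the order may change with either. These blots answer the question as posed, and there is no need to add electron microscopy or build a fusion mutant.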